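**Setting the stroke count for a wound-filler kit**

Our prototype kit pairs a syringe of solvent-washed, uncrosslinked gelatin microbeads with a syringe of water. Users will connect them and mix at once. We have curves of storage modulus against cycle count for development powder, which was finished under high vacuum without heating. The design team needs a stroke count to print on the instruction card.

1. Settle the drying first. Even unheated high vacuum slows hydration and hence gelation under shear, so the existing curves may overstate the strokes needed.
2. Air-dry kit beads for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity, so that they wet promptly.
3. Remeasure the curve and print the count that reliably reaches the target stiffness. Your own measurements matter because the effect is documented for only one gelatin.
4. Keep vacuum-dried stock for bench work, allowing it an hour in water before mixing so that hydration catches up.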